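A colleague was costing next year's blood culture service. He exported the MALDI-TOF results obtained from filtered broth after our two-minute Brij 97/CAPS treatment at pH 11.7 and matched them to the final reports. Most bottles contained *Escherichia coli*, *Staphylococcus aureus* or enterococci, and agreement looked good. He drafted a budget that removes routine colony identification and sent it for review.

Pooling agreement is customary, but it lets common organisms conceal total failure in a rarer one. This buffer can prevent identification of *Cutibacterium acnes* and often *Neisseria meningitidis*, apparently by destroying cells that the filter would otherwise catch. Since *C. acnes* has a thick wall, success with staphylococci cannot vouch for other Gram-positives.

He should recalculate each species separately, dividing correct direct identifications by bottles yielding that species on subculture. Important species also need testing in seeded bottles with blood, an *E. coli* control and confirmation that their colonies identify. Outside findings are few and inconsistent, so these local checks should decide the budget.

Any persistent failure warrants splitting a blood-free suspension equally between buffer and saline, filtering, and comparing spectra and microscopically counted cells. A low buffer-to-saline ratio points to the chemistry, which stronger extraction afterwards will not fix.

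The budget should retain colony identification for vulnerable, untested and unidentified organisms. It must also fund subculture of every bottle, because direct testing usually names only one member of a mixture.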